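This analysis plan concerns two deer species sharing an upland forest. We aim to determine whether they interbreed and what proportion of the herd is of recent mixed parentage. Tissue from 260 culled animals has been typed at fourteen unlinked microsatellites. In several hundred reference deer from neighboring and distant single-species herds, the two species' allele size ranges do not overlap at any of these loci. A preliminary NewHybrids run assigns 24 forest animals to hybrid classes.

We will use standard assignment and accept well-supported hybrid calls. Small microsatellite panels can create apparent hybrids when the species share allele lengths, since a pure animal may by chance carry several alleles commoner in the other species. Here every locus is diagnostic in large reference samples from both near and far. That source of false calls is absent, so the conclusion need not wait for SNP confirmation.

1. We will apply routine genotype checks, including blanks, repeat typing of a random subset, and screening for null alleles. Samples with poor amplification will be repeated.
2. We will label each allele by species and calculate each animal's hybrid index as the number of species B alleles divided by the number of alleles scored. We will also record the fraction of loci carrying one allele from each species.
3. We will run NewHybrids with the references and six classes, comprising both parentals, F1, F2 and both first backcrosses. Independent chains will be checked for convergence.
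4. We will assign a class when its posterior probability reaches 0.9. Animals with clear mixed ancestry but divided class support will be reported as hybrids of uncertain generation.
5. We will tabulate classes beside the allele counts. An F1 should have one allele from each species at every locus, and a first backcross should have that pattern at about half, with the remaining loci matching one species.
6. We will report the number of hybrids divided by the number of deer successfully typed, with a 95% binomial confidence interval.

Hybrids in the final analysis will be taken as evidence of interbreeding, and backcrosses as evidence that some hybrids reproduce. Because repeated backcrossing can leave no foreign allele at any of fourteen loci, the estimate will be described as the frequency of recent mixed ancestry.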